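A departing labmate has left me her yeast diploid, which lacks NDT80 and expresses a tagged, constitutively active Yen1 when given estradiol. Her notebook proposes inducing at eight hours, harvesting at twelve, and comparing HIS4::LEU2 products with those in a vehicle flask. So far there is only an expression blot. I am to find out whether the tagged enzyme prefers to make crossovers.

Her comparison could manufacture that preference. Breaks continue during arrest, and Yen1 probably cuts young intermediates already headed for noncrossovers, so subtracting the vehicle flask removes too many noncrossovers.

I will add Rec104 anchor-away, let junctions build for about seven hours, and block new breaks with 1 µg/mL rapamycin. Estradiol goes in roughly an hour later, provided a rapamycin-only pilot shows junctions and products have plateaued by then. I will divide crossovers gained after induction by noncrossovers gained in the same culture. Only a value well above one supports a preference.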